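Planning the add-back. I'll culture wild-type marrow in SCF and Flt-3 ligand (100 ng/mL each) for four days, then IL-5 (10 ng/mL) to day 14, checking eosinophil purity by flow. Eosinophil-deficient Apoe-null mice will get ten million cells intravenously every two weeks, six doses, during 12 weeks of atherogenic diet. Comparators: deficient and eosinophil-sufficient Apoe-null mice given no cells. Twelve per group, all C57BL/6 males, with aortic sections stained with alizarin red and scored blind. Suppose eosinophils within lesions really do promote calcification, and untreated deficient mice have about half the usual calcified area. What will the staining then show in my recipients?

Let's list what our recipients get besides eosinophils. The donors are wild-type, so we are putting ApoE-competent cells into Apoe-null mice. Even a little macrophage-derived ApoE can reduce atherosclerosis, which would oppose our rescue. To erase it, though, we would need a sustained supply. Eosinophils are not a major ApoE source, a few percent contamination means roughly a few hundred thousand other cells per dose, and IL-5-differentiated cultures should engraft poorly in unconditioned hosts. We are far from a marrow transplant, so this is probably a modest bias if purity is high.

Next we consider exposure. Eosinophils leave the blood within about a day and survive for days in tissues, so fortnightly dosing gives us pulses. Each dose is roughly tens of times the normal circulating pool, however, and deposited mineral persists between doses. Gaps should limit the rescue without abolishing it.

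We should therefore expect more alizarin red staining than in untreated deficient mice, rising from half towards the sufficient level, though possibly falling short. Apoe-null donors would remove the genotype mismatch cheaply. If we keep wild-type donors, we should check plasma ApoE, cholesterol, plaque area and donor cells in lesions before reading a weak rescue as evidence against eosinophils.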